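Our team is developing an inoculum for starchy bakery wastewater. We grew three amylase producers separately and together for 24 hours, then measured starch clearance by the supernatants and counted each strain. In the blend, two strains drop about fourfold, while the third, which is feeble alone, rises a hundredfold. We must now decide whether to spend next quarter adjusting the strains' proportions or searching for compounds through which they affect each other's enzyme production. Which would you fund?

Most people would multiply each strain's solo activity per cell by its count in the blend and attribute any gap to signaling. However, amylase can saturate with density. That calculation could credit your third strain with enzyme it would never make and send you after a nonexistent inhibitor. It could also understate the two declining strains. Calibrate before committing the money.

1. Measure clearance as a rate, because fractions cleared are not additive. Verify that combined monoculture supernatants give the dilution-adjusted sum. Stop if the enzymes reinforce or destroy one another.

2. Grow all three strains separately to final densities covering their solo and blend counts, with identical starting starch and a 24-hour harvest. This step matters most, so include both strong growers.

3. Lift the feeble strain with graded doses of each partner's spent medium, starting around 1:40 to 1:10. Ultrafilter it first, using a 30 kDa membrane for amylases above 50 kDa, and confirm that it clears no starch. If the donors give different curves, density alone cannot predict output.

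4. Fit V(n) = un/(K + n) per strain, where n is final density, u the plateau and K the half-saturation density. Support for this shape comes from a narrow range of bacteria and conditions, so also test proportionality.

5. Total the curves at blend counts to get P and at solo counts to get S. Check S against your added monoculture measurements. That simple total may forecast the blend equally well, but your decision needs the causes separated.

6. With observed activity O, calculate the population effect P − S and the apparent secretion change O − P. Propagate fitting and counting errors, and examine both terms, since they can offset each other.

Fund the compound search only if O − P clearly exceeds its uncertainty in either direction, and first recheck the feeble strain's curve, because calibration error can mimic inhibition. Adjust proportions if a useful producer sits below its plateau. If all three are saturated and O matches the simple total, neither project promises much.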